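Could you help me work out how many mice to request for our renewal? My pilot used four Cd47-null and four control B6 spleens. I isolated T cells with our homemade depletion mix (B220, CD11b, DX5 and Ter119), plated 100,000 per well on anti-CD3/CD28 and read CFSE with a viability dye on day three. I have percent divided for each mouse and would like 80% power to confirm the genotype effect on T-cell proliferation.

Your pilot's effect size may partly reflect NK cells, so check it before budgeting animals. DX5 recognizes CD49b, and immature NK cells lacking that marker, CD11b and B220 survive your mix. Null spleens contain more of them, and they outdivide their wild-type counterparts in these cultures. Adding mice would preserve that bias. Its size is poorly known, so I suggest a small repeat.

1. Stain every preparation from both genotypes for viability, CD3, CD4, CD8 and NK1.1. Use unfractionated spleen to place the gates, and compare CD3−CD4−CD8−NK1.1+ frequencies among live singlets.
2. If these differ, add anti-NK1.1 to both depletions and recheck purity. This also removes NKT cells and misses NK1.1-negative precursors.
3. Plate 100,000 divided by the CD3+ fraction, which would be 125,000 cells at 80% purity.
4. Repeat the stain at harvest and score CFSE within NK1.1-negative CD4+ and CD8+ cells.
5. Estimate mice per group as roughly 16 × (s/d)² for two-sided 5% significance, where s is the gated between-mouse standard deviation and d is the smallest worthwhile difference. Refine small answers with t-based software.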